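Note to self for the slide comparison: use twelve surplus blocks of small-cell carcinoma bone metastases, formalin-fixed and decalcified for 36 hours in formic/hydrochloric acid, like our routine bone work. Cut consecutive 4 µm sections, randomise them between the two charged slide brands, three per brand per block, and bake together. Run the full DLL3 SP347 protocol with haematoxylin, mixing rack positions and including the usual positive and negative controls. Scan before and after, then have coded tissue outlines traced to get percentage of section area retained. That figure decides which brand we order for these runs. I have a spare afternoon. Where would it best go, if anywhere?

Thirty-six hours in formic and hydrochloric acid is hard on antigens, so my first thought is that DLL3 staining could be weak or patchy in these blocks. That would matter if I were scoring expression or validating the assay on bone. Here, though, the deciding figure is how much section stays on the glass. The tissue experiences the same heat, retrieval buffer and washes whether or not the epitope survives, and haematoxylin will show its outline either way. The harsh decalcification is also what our routine specimens receive, so gentler material would answer the purchasing question less well.

Could something other than the slide produce a difference? Blocks will vary considerably in bone, fat and necrosis, but each contributes consecutive sections to both brands. Randomising those sections handles drift in cutting quality, baking together equalises drying, and mixing rack positions keeps instrument effects from lining up with brand. Seventy-two slides give twelve paired comparisons, with each brand's figure averaged over three sections, which is reasonable for finding a difference large enough to affect an order.

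The measurement also looks sound. Scanning beforehand gives each section its own denominator, so tears and holes from microtomy will not be blamed on the staining run. Unstained sections are fainter, but any resulting tracing bias should apply to both brands, and coding keeps expectations out of it. The usual controls will show that the protocol actually ran.

Both brands might retain nearly everything. Since this is the troublesome tissue under the actual protocol, that would be a useful result, meaning either will do and price can settle it. Adding an artificial stress to force them apart would measure performance under conditions we do not use. Likewise, an antigen preservation comparison would not alter which brand holds these sections better.

I cannot find an addition likely to change the order. I will run the comparison as written and keep the afternoon for something else.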